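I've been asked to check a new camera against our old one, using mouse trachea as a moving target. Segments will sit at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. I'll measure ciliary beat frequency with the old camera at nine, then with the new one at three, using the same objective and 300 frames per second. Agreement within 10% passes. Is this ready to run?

I'm treating a living thing as a fixed standard, and reading it six hours apart. Tissue taken out of an animal can keep working while its pace changes. When one method always comes later than the other, any such change gets charged to the method.

Here the new camera always gets the older tissue. I couldn't guess the direction from first principles, but in this bath frequency is known to climb from the low twenties to about 30 Hz by six hours, for reasons unknown. A perfectly good camera would seem to read high, and I'd fail it.

The bath itself can stay. Those three ingredients sustain frequency for twelve hours without added calcium, magnesium or buffer, but sustained beating can still speed up by a third. Dropping the glucose would only give me a decline instead.

So I'll change the schedule. I'll dissect and hold in the glucose bath, film a field with one camera, and film it with the other within minutes, alternating which goes first. Each recording needs only one second. If I have to continue into the afternoon, I'll make fresh pairs of recordings then, and apply the 10% limit only within pairs.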